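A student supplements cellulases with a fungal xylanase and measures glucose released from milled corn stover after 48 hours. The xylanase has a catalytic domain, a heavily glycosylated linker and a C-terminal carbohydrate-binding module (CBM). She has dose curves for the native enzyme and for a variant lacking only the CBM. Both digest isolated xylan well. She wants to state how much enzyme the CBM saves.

**1. Why are her two curves insufficient?**

The variant still carries its linker, which can itself hinder biomass hydrolysis even when activity on isolated xylan is excellent. The apparent saving could therefore be severalfold too large.

**2. What else should she build, and where should it end?**

She needs the bare catalytic domain, made in the same host. She should find its last helix in a homologous structure and stop a few residues later, ahead of the Ser/Thr-rich stretch. Cutting into that helix may weaken the fold, so she should also measure all three melting temperatures and work well below them.

**3. How does she calculate and interpret the saving?**

She titrates each protein across at least two orders of magnitude and interpolates molar doses giving equal glucose: F for full-length, L for linker-retaining and B for bare. B/F measures the net benefit of CBM plus linker, while L/B measures the leftover linker's effect. Not every laboratory sees a penalty, so she checks L/B and its uncertainty at several yields. Near one, the controls agree. Clearly above one, she presents both and emphasizes B/F.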